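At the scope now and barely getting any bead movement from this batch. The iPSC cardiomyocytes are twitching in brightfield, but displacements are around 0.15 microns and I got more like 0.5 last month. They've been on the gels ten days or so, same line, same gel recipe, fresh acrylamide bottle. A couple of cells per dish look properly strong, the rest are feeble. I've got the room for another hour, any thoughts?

My first suspect is stiffer gels from the fresh acrylamide. Old stock can polymerise poorly and give softer gels, or the new bottle may be a different concentration. Threefold stiffer would explain your drop with no change in force, though the few strong cells keep a weak batch in the running.

I'd spend the hour like this:

1. Check conditions (five minutes). Confirm that the dish is at 37°C, the medium and pacing match last month's, and the objective and pixel size are right. Focus on the top bead layer directly under the cell, since deeper beads move less.

2. Compare strong and feeble cells (ten minutes). Well-spread cells that barely shorten fit either stiff gels or weak cells. Cells that shorten a lot over still beads, or have loose ends, are poorly attached, which calls for fresh linker and coating next time.

3. Record a fair sample (25 minutes). Take 15 to 20 cells with brightfield and bead movies, without favouring the strong ones. A 0.15 micron displacement is usable if it's several times the jitter on empty gel.

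4. Try calcium on one dish (15 minutes). RPMI has only about 0.4 mM, so if you're using it, switch to warm Tyrode's with 1.8 mM and wait ten minutes. It should boost the signal, but keep these recordings separate from the comparison with last month.

Afterwards, read both bottle labels for 30% versus 40%, and acrylamide alone versus premixed with bis. Keep spare gels hydrated and measure their modulus by indentation, ideally beside one made from the old stock. That's the deciding test. If they differ, recalculate both months' forces with the measured values and adjust the recipe.

If stiffness matches, stain today's dishes for troponin T and alpha-actinin to look for sparse or disorganised sarcomeres. Then plate this differentiation beside another on one gel batch and record at days five to seven, since isolated cells can weaken by day ten.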